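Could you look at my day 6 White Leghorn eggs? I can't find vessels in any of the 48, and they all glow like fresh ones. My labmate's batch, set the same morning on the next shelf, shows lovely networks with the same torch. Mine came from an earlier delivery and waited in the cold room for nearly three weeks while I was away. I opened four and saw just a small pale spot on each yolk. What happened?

Most likely the embryos died during storage. Hatching eggs keep well for about a week at 15 to 18 °C, then lose viability increasingly quickly, and nearly three weeks in a lab cold room at around 4 °C could wipe out a batch. Embryos that never restart make no blood, so the eggs candle like fresh ones. Vessels are obvious through white shells by day 6, and your labmate's success largely clears the torch and incubator.

The other real possibility is an infertile delivery, especially if your room runs at 12 to 15 °C, where I'd expect a fair number to survive. Check its temperature, then open another ten eggs and examine the spots under a dissecting microscope. A fertile blastoderm is a regular ring about 4 mm across with a clearer centre, whereas an infertile disc is smaller, denser and irregular. Storage and incubation blur that difference, so ask whether anyone got embryos from the same delivery, and whether the supplier had fertility problems. It's also worth putting a thermometer on your shelf, although a mildly cool spot would only have slowed development.

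These eggs won't catch up, so order replacements now. Store them blunt end up at about 15 °C and 70 to 80% humidity, and set them within a week of laying. Let them reach room temperature over several hours, then incubate at 37.5 to 37.8 °C and about 55% humidity, with turning. Open three on arrival to check fertility and candle on day 3 or 4, so that any failure costs less time. If fresh eggs also stay clear, try another flock or supplier.

Next time you're away, have the delivery timed for your return. If longer storage is unavoidable, use a wine cooler at about 12 °C, turn the eggs daily and set extras, expecting some losses and slightly delayed development.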